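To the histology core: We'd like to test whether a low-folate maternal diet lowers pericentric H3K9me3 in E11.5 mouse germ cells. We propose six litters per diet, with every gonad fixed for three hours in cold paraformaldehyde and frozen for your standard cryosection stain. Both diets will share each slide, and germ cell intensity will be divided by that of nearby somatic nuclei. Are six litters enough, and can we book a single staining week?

Variation between staining runs would be the usual concern, but putting both diets on each slide takes care of it.

We are more concerned that the ratio assumes equal detection in two cell types. When preparation suppresses the signal in just one of them, normalising to the other can't correct it, and replication only makes the biased value more precise.

Your somatic denominator would look healthy while the germ cell numerator could sit near background on both diets. With little room to fall, a real dietary decrease might be missed however many litters you collected.

This is a known behaviour of E11.5 germ cells. They keep much of their H3K9me3, but can appear to have lost it in routinely fixed sections, possibly because the epitope becomes less available. Further fixation preserves it, so please request post-fixation instead of an antigen retrieval step. We would wash the slides in PBS, give them 30 minutes at 37 °C in 4% paraformaldehyde, rinse, and block.

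Book a pilot under those conditions first, and use its variation between litters to decide whether six will do. The sections can then be stained in one week, but please don't freeze every gonad. Any dietary difference needs confirming in nuclear spreads, which require fresh tissue, so reserve gonads from both groups and schedule spreading on each dissection day.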